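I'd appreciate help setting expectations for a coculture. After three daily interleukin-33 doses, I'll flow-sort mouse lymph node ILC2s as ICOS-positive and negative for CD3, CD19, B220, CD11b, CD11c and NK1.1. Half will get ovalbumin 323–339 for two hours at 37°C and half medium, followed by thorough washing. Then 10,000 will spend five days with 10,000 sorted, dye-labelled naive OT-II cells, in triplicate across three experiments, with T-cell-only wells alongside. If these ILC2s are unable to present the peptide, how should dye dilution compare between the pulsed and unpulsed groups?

The CD11c and CD11b exclusions are the important part of your sort, because even a small number of peptide-loaded dendritic cells can make naive OT-II cells divide. Could enough get through to mimic presentation by ILC2s? As a rough estimate, a 98–99% pure sort leaves 100–200 stray cells per well. Dendritic cells make up only a few percent of lymph node cells at most, so even random contamination would contribute just a handful. Your gates select against them further, since they would have to appear both ICOS-positive and negative for their usual markers. The occasional survivor might stimulate a few T cells, but is unlikely to produce substantial division among 10,000.

You should therefore expect the pulsed and unpulsed groups to look essentially alike, with little or no dye dilution in either. Most live OT-II cells should remain in a single bright, undivided peak, as in the T-cell-only wells. These cells need to see the peptide on I-Ab, thorough washing removes the free peptide, and mouse T cells do not make their own MHCII to present it to one another.

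Many unstimulated naive cells will die over five days, so compare the groups within the live CD4+ gate. Any survival support from the ILC2s should be shared by both groups. Several clear division peaks appearing reproducibly only in the pulsed wells would argue that your ILC2s can present the peptide.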